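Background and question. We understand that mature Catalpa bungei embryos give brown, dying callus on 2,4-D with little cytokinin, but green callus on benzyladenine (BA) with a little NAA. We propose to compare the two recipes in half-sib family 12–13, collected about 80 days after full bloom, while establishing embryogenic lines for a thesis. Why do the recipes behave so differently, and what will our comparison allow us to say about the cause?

Interpretation. Dominance of cytokinin over auxin is the likely explanation. However, the recipes differ at once in BA level, auxin identity and auxin dose, so 2,4-D itself could be responsible. Our comparison cannot separate these causes. Replacing the entire recipe works in either case.

Induction. Whole embryos will be randomly assigned to the 2,4-D recipe or to MS with 1.5 mg/L BA and 0.2 mg/L NAA. Both media will contain 3% sucrose and 0.3% Phytagel at pH 5.6–5.8, and will be held at 25°C. Both will receive 16-hour days at about 40 µmol/m²/s, our best judgment given that ideal induction lighting is uncertain. Emerging cotyledons, hypocotyls and plumules will be cultured separately on their assigned medium, with transfers every three weeks.

Primary outcome. At 20 days we will calculate separate proportions of explants bearing green, yellow and brown callus, treating the plate as the replicate. We expect green callus in slightly over half on BA and NAA, and only brown callus on 2,4-D. Survival will be followed across passages, because total induction would reward tissue that subsequently dies.

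Later outcomes. Green, compact callus will advance because it can regenerate, without any claim that it surpasses yellow callus. It will go to DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days at about 50 µmol/m²/s. We anticipate that just under half will become yellow-green and compact. These pieces will go to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, and be observed for about six weeks. Roughly a seventh should become embryogenic, implying three or four per hundred starting explants.

Decision. We will allocate most embryos to BA and NAA to secure the lines. We will attribute the difference to the recipe as a whole in this family, and describe cytokinin dominance only as its probable cause.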